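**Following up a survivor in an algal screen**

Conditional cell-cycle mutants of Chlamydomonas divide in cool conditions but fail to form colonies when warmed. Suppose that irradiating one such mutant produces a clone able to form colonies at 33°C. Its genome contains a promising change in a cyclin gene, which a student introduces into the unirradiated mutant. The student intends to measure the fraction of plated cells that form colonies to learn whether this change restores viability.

Colony formation has a threshold, so cells with partly restored function can score the same as cells with none. The selected clone may have crossed that threshold with assistance from other induced mutations. A true suppressor tested alone can thus appear useless at 33°C, yet rescue clearly when the plates are only slightly cooler.

The student should first plate the parent at successive half-degree reductions to locate where colonies start to appear. This point must be found for each mutant, as no general offset is established. Every step from there to 33°C is then assayed and reported.

Each assay includes the parent, the selected clone, independent edited lines, the clone with its change reverted, and wild type carrying the change. Lighting and shift timing stay constant, and temperature is measured at the agar. Viability is colonies divided by cells plated, compared within each temperature.

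Improvement restricted to cooler plates identifies a partial suppressor. The change is dismissed only when it fails near the parent's survival limit and its reversion leaves the clone unaffected.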